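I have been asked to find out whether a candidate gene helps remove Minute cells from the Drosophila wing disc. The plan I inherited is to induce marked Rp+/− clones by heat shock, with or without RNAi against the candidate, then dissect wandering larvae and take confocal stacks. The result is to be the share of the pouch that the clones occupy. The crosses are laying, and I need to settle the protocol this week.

Most people would dissect whichever larvae are climbing the wall and compare mean coverage between genotypes. That would mislead me, because Minute cells cover substantially less of the pouch in males than in females, sometimes with hardly any overlap. A pooled mean is pM + (1 − p)F, where p is the male fraction and M and F are the male and female means. Extra females in my RNAi sample would look like rescue, and extra males like enhancement.

My protocol will be as follows.

1. I will sex every larva before dissection, looking for the large, clear gonads of males, and analyse each sex separately. This matters most. Any comparison between sexes will use siblings from one vial.
2. Every heat-shock batch will include controls of the same sex, since coverage also shifts between batches.
3. For each disc, I will divide loser area by pouch area.
4. I will stain for apoptosis and image the full depth, because dying cells tend to lie basally. I will score the apoptotic fraction of losers within about two cell diameters (8 µm) of winners, and separately in clone centres. Border death shows no detectable sex difference.
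5. I will read the two measures together. Lower coverage with unchanged border death suggests a growth difference, while blocking apoptosis can reduce border death without raising coverage.

If I suspect uneven induction, I can test neutral clones and an autosomal hs-FLP. The gap is absent in neutral clones and persists with autosomal FLP, so X-linked FLP dosage is an unlikely cause, and changing the FLP would not let me pool.

The evidence comes from one laboratory, so I will measure the gap in my own controls. Its mechanism is unknown, and I will report lower male coverage without calling it stronger competition.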